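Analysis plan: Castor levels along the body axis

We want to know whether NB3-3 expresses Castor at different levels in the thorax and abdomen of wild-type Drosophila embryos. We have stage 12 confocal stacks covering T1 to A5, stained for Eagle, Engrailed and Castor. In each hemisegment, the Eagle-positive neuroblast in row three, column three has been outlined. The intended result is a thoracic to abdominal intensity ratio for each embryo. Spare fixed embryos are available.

The outlines use the same grid position in both regions. That position holds NB3-3 in the abdomen, but in the thorax it holds an additional Eagle-positive neuroblast, provisionally called NB3-4. Thoracic NB3-3 is one place further lateral. The planned ratio would therefore compare two different cell types, and a difference between them could pass for regional regulation of Castor. Eagle and Engrailed cannot separate the pair, so we will assign identities with Msh (Drop) before measuring.

1. We will stain the spare embryos for Eagle, Msh, Engrailed and Castor, adding Deadpan to exclude progeny if a fifth channel is available. Msh will stay in any reduced panel.
2. We will set aside the posterior, Engrailed-positive NB6-4 and NB7-3. Three Eagle-positive neuroblasts should remain in the thorax and two in the abdomen.
3. We will outline the Msh-negative one as NB3-3, confirming the assignment with Ems antibody in a parallel stain.
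4. We will record its immediately medial, Msh-positive thoracic neighbour as NB3-4, and the Msh-positive cell anterolateral to NB3-3 as NB2-4. Markers will accompany names, since other maps use "NB3-4" differently.
5. We will check for totals of five per thoracic hemisegment and four per abdominal hemisegment, including the abdominal NB6-4 glioblast. A thoracic four will prompt a search for a missed or merged nucleus.
6. We will verify that each embryo's abdomen has no neuroblast positive for both Eagle and Msh medial to NB3-3.
7. For each embryo, we will divide mean background-subtracted Castor intensity in thoracic NB3-3 by the corresponding abdominal mean.

Evidence for the extra cell is limited, and how often all five are detectable is unknown. We will estimate that rate by hand scoring and report unresolved hemisegments separately. Only stage 12 embryos that have completed delamination will enter the analysis.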